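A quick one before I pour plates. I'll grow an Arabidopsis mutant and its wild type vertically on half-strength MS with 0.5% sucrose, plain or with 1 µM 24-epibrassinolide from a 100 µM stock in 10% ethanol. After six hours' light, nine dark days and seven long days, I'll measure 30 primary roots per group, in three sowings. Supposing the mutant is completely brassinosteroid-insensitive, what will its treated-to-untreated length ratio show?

Your readout reflects when each seed germinated and how much its root cells then divided and elongated. At 1 µM, epibrassinolide is well into the inhibitory range for wild-type roots. A completely insensitive mutant cannot respond to it, so any difference between its plates would have to come from something else.

The obvious candidate is ethanol, which your plain plates lack and which can delay germination or slow roots. However, diluting your stock a hundredfold leaves only 0.1%, about 17 mM. That is an ordinary vehicle concentration, and I would expect a small effect at most. To make the mutant look normally responsive, it would have to rival the strong inhibition caused by the hormone, which is unlikely. Adding 0.1% ethanol to the plain plates is easy and tidies the comparison, but it should not change the outcome.

Could you get an unchanged length without insensitivity? Inactive hormone would do that, but the wild type would then fail to respond too. Roots that barely grew could also hide inhibition. Your mutant will probably have short roots, but sucrose and seven long days should give enough growth to measure. If it were actually sensitive, its treated roots should be visibly shorter, often with waving or coiling.

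Expect the mutant's treated-to-untreated ratio to be close to 1, with the wild type's well below 1, roughly a half or less. Calculate each ratio against that genotype's own untreated roots, and go ahead and pour.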